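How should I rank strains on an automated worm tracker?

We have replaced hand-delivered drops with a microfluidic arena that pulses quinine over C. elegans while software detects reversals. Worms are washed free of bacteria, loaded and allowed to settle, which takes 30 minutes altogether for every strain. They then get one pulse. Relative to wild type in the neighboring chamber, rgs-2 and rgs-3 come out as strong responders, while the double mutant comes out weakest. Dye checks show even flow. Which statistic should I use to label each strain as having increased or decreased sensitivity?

Use the difference from wild type as a curve over at least 60 minutes off food. No statistic from your single pulse can settle the labels.

Your worms begin fasting at the wash. RGS mutants initially avoid quinine poorly and later become hypersensitive, and the changeover depends on genotype. Expect it by about 30 minutes in the singles and at 45 to 60 in the double. A perfectly synchronized pulse at 30 minutes can thus give opposite signs for strains going through the same progression.

1. Record removal from bacteria as time zero, so that loading and settling count toward the wait.
2. Schedule pulses at 10, 30, 45 and 60 minutes for every genotype, always with wild type alongside. If you cannot load quickly enough for the first point, cover it with plate assays and their own controls, analyzed separately.
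3. Load new animals for each point, so that adaptation to earlier pulses cannot imitate an effect of fasting.
4. Include buffer, a dilute dose to reveal hypersensitivity and a strong dose to reveal failure. Start with 1 and 10 mM.
5. Count forward-moving worms that reverse within four seconds of quinine reaching them. Collect at least 40 per condition across three days, and more for differences below about 20 percentage points.
6. For each dose, compute D(t) = mutant fraction at time t minus wild-type fraction at time t. Wild-type responses decline too, so one reference run will not do.
7. Plot D(t), test the genotype-by-time interaction, and run longer if it is still rising. Pick routine pulse times from the curves and validate them on fresh loads.

These timings have limited support and come from plate assays, so your chip may shift them. Label each strain by dose and minutes off food, and call the double insensitive only after checking for late recovery.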